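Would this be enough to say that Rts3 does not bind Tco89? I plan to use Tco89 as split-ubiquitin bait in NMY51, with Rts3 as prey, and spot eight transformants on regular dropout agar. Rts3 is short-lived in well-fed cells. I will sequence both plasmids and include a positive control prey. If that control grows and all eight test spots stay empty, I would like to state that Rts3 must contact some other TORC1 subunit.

Taking empty spots beside a good positive control as evidence against binding is common, but that control does not show that your test prey survives. Your plan would give the wrong conclusion. Tco89 and Rts3 give no signal on ordinary plates, yet they do give one on plates containing MG-132, DMSO and SDS. Proteasomal loss of Rts3 is the probable reason, and eight transformants would simply repeat the miss.

Add 75 µM MG-132, 0.5% DMSO and 0.003% SDS to your selective and growth-control SD agar. Use the entire mixture, since the gain cannot be assigned to one ingredient. Spot the pair and control preys, including a negative one, on these plates, plain plates and plates with just DMSO and SDS. Score after three days at 30°C, and immunoblot both fusions.

Pair-specific growth only with the full mixture, accompanied by more Rts3, supports an interaction hidden by degradation. If Rts3 does not rise, empty spots are still uninformative. Run this comparison before writing anything about which subunit Rts3 contacts.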